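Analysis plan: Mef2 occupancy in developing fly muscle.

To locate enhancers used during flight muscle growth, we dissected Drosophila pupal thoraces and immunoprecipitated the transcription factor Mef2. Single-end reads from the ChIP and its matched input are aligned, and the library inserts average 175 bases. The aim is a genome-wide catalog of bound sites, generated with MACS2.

Because uneven input can set the background too low and turn noise into peaks, we will run `-g dm --nomodel --extsize 175 -q 0.05` both with and without `-c`, then remove blacklisted regions. Calls appearing only with input will be checked for height above neighboring ChIP coverage and motif enrichment over matched random regions. Input stays if it mainly adds credible sites or eliminates artifacts. If its additions mostly fail, we will use the no-control calls, excluding obvious input pileups. This concern rests on little evidence, which is why we test both.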